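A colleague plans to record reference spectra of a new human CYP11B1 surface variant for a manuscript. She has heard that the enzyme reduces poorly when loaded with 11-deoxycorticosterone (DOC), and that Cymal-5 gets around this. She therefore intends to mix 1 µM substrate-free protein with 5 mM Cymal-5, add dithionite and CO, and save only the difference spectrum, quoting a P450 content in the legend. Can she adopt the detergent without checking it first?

No, although it is the right starting condition. Dithionite leaves part of DOC-saturated CYP11B1 unreduced, and substituting Cymal-5 yields more ferrous CO complex. Conversion is complete for the wild type, but a surface variant can also form some inactive P420 in the detergent. Her protein might behave either way, and a difference trace alone cannot establish that all of it has converted.

The check adds little work. She should save an absolute spectrum after the detergent, after dithionite and after CO. The desired product peaks near 448 nm. A surviving band near 392 nm marks unreduced enzyme, while one near 420 nm points to P420.

She should also give a second aliquot 400 µM DOC and no reductant, confirm its high-spin peak, and divide A393 by 0.096 for a micromolar estimate at a 1 cm path. The CO figure to set beside it is (ΔA450 − ΔA490) / 0.091, with the reduced scan subtracted.

The plan should go ahead with these additions. Unless conversion is clean and the figures agree, her legend should quote the ferric estimate.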